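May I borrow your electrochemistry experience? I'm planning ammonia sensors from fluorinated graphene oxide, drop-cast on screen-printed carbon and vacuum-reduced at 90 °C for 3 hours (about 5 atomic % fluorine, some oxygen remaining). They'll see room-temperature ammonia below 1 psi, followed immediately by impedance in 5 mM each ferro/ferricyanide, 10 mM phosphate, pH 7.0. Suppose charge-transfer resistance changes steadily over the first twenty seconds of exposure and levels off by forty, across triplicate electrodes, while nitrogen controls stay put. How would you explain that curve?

A steady change followed by a plateau makes me think of a limited set of sites filling up. Fluorine polarises the neighbouring carbon, and both fluorine and the remaining oxygen groups offer hydrogen bonding, while any acidic groups can hold ammonia as ammonium. That changes the film's electron density and surface charge, and the highly charged ferro/ferricyanide couple is sensitive to both. Your flat nitrogen controls argue against gas flow or handling as the cause.

Could ammonia instead be remaking the film, by distorting the lattice or reducing the leftover oxygen? That would take substantial chemistry within forty seconds. Reduction or nitrogen doping of graphene oxide with ammonia generally calls for heat or prolonged treatment, whereas you have a brief, low-pressure exposure at room temperature, on material that has already spent three hours at 90 °C. A few reactive groups might capture ammonia covalently, but that is still uptake at a finite number of sites, and I wouldn't expect wholesale alteration.

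Since you measure in buffer, the most weakly held ammonia will wash off, so the signal reflects the fraction retained through the measurement.

I would explain the curve as ammonia adsorption approaching saturation. For the first twenty seconds, plenty of sites are vacant and the resistance changes as coverage grows. Uptake then slows, and by about forty seconds the accessible sites are as full as they will get at that pressure.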